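Whatever delivers an active ingredient can have effects of its own, and an untreated control assigns them all to the ingredient. For example, tiny lipid-protein disks are used to bring a signalling protein to cultured mouse blood stem and progenitor cells. Empty disks can also raise cell numbers, for unknown reasons. Comparing loaded disks with buffer therefore flatters the cargo, and the fair comparison is with an equal dose of empty disks.

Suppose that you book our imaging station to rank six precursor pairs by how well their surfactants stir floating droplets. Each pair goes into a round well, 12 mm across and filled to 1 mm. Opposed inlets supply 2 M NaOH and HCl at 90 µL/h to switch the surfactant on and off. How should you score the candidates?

Here too, the activity you want comes packaged with a delivery system. The two streams correspond to the disks, and surfactant formation to the cargo. Scored against an unfed well, even a useless pair could look like a good stirrer.

Such feeds can generate two vortices in a millimetre of liquid when no surfactant forms. Buoyancy is a possible explanation, but is unproven. Seeing the surface move away from the base inlet is thus insufficient evidence of Marangoni flow.

Please book three conditions per candidate: the complete pair, and each precursor alone, all with identical feeds and depth. Water feeds won't serve as your empty disks, since they remove the density contrast along with the chemistry. Average each velocity map over about two minutes, and rank stirring by the change from the single-precursor runs. Give clustering its own score, because a surfactant can gather droplets while the feeds carry them round.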